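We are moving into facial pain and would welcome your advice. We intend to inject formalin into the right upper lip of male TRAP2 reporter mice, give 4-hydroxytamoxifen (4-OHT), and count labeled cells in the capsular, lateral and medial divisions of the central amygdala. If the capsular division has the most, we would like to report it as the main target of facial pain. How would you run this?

A quick report would mistake a capsular peak for a formalin response, when the sparse labeling after saline also peaks there. You need contrast over saline, so choose your delay for that. In this preparation, formalin exceeds saline in all three divisions of the right central amygdala with 4-OHT at four to five hours, although an advantage over earlier dosing is unproven. The left side responds little. Start at five hours, add a saline group at the same delay, and compare each right-sided division using mice as replicates.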